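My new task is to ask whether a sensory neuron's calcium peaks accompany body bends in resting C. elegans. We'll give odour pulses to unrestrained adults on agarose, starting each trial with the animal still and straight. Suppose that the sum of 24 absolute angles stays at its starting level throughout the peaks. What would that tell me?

I'd be reading a null from a sum, which is risky when a loss in one term can pay for a gain in another. Crawling worms pose that problem, as undulation and turning tend to replace each other and have to be reconstructed separately.

But such compensation needs some existing bend to give up. These animals start straight, with neither a wave nor a turn, so the total is already at its noise floor. Absolute angles can't be negative, and any resolvable new bend must raise it.

I'll average total bending around the peaks as usual. If it stays flat, I'll conclude that these peaks come with no detectable bending in straight, resting animals.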